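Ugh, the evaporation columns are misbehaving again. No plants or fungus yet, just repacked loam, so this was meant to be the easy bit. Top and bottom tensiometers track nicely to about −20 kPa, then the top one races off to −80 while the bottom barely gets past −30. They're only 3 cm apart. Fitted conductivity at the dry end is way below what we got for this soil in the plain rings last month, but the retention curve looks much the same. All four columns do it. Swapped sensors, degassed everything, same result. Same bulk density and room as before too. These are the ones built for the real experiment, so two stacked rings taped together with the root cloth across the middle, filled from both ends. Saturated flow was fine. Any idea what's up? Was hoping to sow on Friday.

My bet is that the loam is losing contact with the root cloth as it dries, probably by shrinking away and leaving a partial air gap. That restricts supply from below, so the top dries fast and the fit blames the soil. It also explains the normal saturated flow and similar retention curve. Filling from both ends may have left a gap or loose layer too, but even well-packed loam can do this.

I'd run these side by side now, with a fan to speed things up, weighing twice daily to compare them at similar evaporation rates:

- Pack taped rings in one go without cloth, which should match last month's results.
- Pack the lower ring slightly proud, trim it flush, add the cloth and pack the upper ring onto it. If that cures it, packing was the problem.
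- Do the same with a paste of the loam's fines or silt-grade silica flour rubbed into both faces of the cloth. This gives water a fine-pored path, though the soil may still pull away.

If even the cloth-free column misbehaves, check the tape for leaks and the packing for layers.

Sow on Friday if either version behaves like the cloth-free one down to −80 kPa. Otherwise, try a thinner, more open mesh that still stops roots, or keep the cloth and use replicated runs with and without it as baselines for both treatments. For the soil's own conductivity, put both sensors on one side or use intact cores without cloth. A week's delay is worthwhile, because hyphae bridging the break could later masquerade as improved conductivity or extra water supply. Only drying beyond the cloth-free baseline would suggest more than bridging.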